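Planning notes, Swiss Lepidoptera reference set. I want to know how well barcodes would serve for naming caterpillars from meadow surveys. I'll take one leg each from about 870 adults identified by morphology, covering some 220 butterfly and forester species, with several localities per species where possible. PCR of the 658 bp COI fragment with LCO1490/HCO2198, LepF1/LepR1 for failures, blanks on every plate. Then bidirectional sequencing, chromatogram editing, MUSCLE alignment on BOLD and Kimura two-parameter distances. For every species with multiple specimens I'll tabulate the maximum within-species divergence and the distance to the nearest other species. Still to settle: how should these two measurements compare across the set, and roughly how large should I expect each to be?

I have about four specimens per species, so I'll catch common haplotypes and miss rare ones. One substitution in 658 bp is about 0.15%. At a rough pairwise divergence rate of 2% per million years, populations that recolonised Switzerland after the last glaciation will have gained almost nothing, and most variation will be inherited from older refugial lineages. Species separated for two to four million years should differ by roughly 4 to 8%. Saturation matters little over such short distances.

Could sparse sampling manufacture a gap? It does underestimate the maxima, but even doubling a typical 0.5% leaves it far below the usual neighbour distance. Recent splits and mitochondrial introgression matter more, since they can bring neighbour distances to zero in groups such as Erebia, Pyrgus and the blues. Conversely, lineages meeting across the Alps can exceed 2% within one species. These should affect a minority without reversing the overall pattern.

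I therefore expect the nearest-species distance to exceed the maximum within-species divergence for most species, typically by five- to tenfold. As rough estimates, within-species maxima should average 0.5 to 1%, or three to seven substitutions, and nearest-neighbour distances about 4 to 6%, or 25 to 40 substitutions. The pooled distributions will overlap at their tails, so I'll plot the two values for each species against a 1:1 line. Around 85 to 90% of species should be distinguishable, and caterpillars of the remainder can be assigned to a species pair or complex.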